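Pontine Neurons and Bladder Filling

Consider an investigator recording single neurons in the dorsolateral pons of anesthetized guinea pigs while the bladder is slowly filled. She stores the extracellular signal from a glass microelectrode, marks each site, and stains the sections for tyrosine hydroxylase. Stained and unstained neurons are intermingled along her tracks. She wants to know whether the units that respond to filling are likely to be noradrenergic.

The traditional sign of a noradrenergic neuron is a broad, notched spike, but both features are unreliable. The notch is often missing, and an ordinary spike can last just as long if all its phases are slow. The more useful sign is a trough that arrives later than the first phase would predict.

To measure it, the investigator passes all recordings through the same 0.3–3 kHz filter, averages each unit's spikes, and sets the main peak upward. From a consistently chosen onset, she measures D2, the time to the baseline crossing after the peak, and D3, the time to the ensuing trough. She then calculates D3/D2.

The arithmetic shows why this helps. Imagine two spikes that both reach their troughs at 0.9 ms. If one crosses baseline at 0.6 ms, its ratio is an ordinary 1.5. If the other crosses at 0.4 ms, its ratio is 2.25, well beyond the working threshold of about 1.7. Trough time alone would have made them look identical.

She next graphs D3 against D2, expecting ordinary units along a narrow line at ratios near 1.5 and candidates above it. Because the threshold has only slender support, all from rats, she must calibrate it herself. With the bladder responses concealed, she places it in the gap of a ratio histogram. Without a gap, she leaves the units undivided.

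Other neurons can also have late troughs. A candidate therefore counts as putative noradrenergic only if it was recorded among stained cells, and everything else joins the comparison group. She remeasures ratios at low and high firing rates and repeats the analysis with marginal units moved across the boundary. Regular firing near 1 Hz, with an interval coefficient of variation of 0.5 or less, is supportive in waking rats but may not carry over to her preparation. Firm identification requires juxtacellular labeling.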